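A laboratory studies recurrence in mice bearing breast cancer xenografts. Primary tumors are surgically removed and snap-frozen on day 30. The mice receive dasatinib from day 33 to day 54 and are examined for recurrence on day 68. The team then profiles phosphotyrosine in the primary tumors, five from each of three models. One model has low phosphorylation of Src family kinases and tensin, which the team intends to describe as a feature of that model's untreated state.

**1. When would a course of dasatinib make such a description unsafe?**

It would be unsafe if the tissue had been collected after weeks of dosing. Src family kinases, their substrates and other dasatinib targets can remain suppressed for roughly one to three weeks despite plasma clearance, even in a growing tumor. The exact duration is uncertain and needs checking against vehicle controls.

**2. Does that concern apply to the profiled tissue?**

It does not. These tumors were in the freezer on day 30, three days before any mouse received the drug. Later treatment cannot have affected them, so the team is right to read the profiles as untreated.

**3. How should the comparison proceed?**

The team should compare models in the standard way. They should normalize loading to the immunoprecipitation supernatant, compute log2(model mean / cohort mean) at each site, and test differences among individual tumors with Benjamini–Hochberg adjustment. After routine checks of size, protein abundance and immune content, they can report the low phosphorylation with no allowance for drug history.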